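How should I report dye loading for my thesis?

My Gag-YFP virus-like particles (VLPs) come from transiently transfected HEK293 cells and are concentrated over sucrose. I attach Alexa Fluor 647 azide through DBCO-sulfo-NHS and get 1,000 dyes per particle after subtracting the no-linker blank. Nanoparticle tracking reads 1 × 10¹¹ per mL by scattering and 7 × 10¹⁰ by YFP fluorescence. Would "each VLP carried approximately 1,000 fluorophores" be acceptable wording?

Best answer: Numbers like yours arise when a fluorimeter adds up the dye on two populations that sediment together. Your counts suggest 70% VLPs and 30% extracellular vesicles. Both have host membranes, but this chemistry can favour the vesicles so strongly that the great majority of VLPs look unstained. Differences in membrane proteins are the suspected reason, though that is unproven.

Your entire reading could come from vesicles carrying 1,000/0.3, or about 3,300, dyes each, which is quite plausible. To find out, run a mock transfection with the same growth and harvest schedule. React its vesicles exactly as before, at 30% of the total particle concentration you used. Call their blank-corrected loading E. Your VLP estimate is (1,000 − 0.3E)/0.7, with uncertainty carried through from replicates.

Because mock vesicles may differ from yours, also image the preparation. Report the percentage of YFP spots with a dye peak within about 200 nm, and compare their dye brightness with that of spots lacking YFP. Until then, describe 1,000 as the average for a mixture.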